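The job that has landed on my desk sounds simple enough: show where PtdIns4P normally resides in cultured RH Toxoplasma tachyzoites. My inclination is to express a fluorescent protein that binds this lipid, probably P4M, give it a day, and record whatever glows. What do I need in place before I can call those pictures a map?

Above all, I need evidence that the probe has left the cell's layout alone. These tachyzoites, when they make a lot of P4M, often develop a bright apical knot of small vesicles containing dense granule cargo, which is material meant for secretion. My most striking pictures could be my least faithful.

I'll therefore label one dish for the cargo protein GRA3 at 24 hours. Looking at that label alone, I'll count knots in some 50 parasite vacuoles from each of three classes: bright, dim and untransfected. A percent or two is background. An excess that grows with brightness means the probe is responsible. My map must then come from faint cells with ordinary GRA3 staining, or from the gentler binder GOLPH3, minus its rare, very bright cells.

My benchmate asks, "Do we actually know why it does that?"

Only in part. The probe needs its lipid-binding site to cause the effect. Most likely it keeps PtdIns4P from the parasite's own proteins and stalls granule maturation, though it could instead bend or tether membranes. Both explanations call for the same precautions, so I'm ordering the GRA3 antibody.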